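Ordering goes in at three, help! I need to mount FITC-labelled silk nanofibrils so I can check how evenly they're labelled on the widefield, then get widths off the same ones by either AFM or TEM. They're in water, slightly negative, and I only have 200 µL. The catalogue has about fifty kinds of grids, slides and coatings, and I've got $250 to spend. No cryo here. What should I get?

Go with AFM on glass. Order #1.5 glass coverslips (gridded if affordable), 0.01% poly-L-lysine solution and a diamond scribe, which should fit within $250. Add tapping-mode tips if your facility doesn't supply them. Polylysine holds negative fibrils, and glass avoids carbon film's quenching of FITC.

Scribe a locating cross, clean the glass, coat for five minutes, rinse and dry. Apply 10 µL of a 1:10 or 1:100 dilution for five minutes, then rinse. Image near the cross in pH 8 buffer, where FITC is bright, then rinse with water, dry and scan the same fibrils.

Report height as the diameter, since the tip inflates widths. If you need true lateral widths of flat ribbons, buy 200 mesh Formvar/carbon finder grids instead, and negative stain after fluorescence.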